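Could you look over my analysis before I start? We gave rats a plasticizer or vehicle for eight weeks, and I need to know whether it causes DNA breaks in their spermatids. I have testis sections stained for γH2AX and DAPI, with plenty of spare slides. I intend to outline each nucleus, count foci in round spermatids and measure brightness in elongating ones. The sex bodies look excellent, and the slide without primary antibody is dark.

First find out whether your antibody also labels the acrosome, which sits so close to the nucleus that its signal could fall inside your outlines. This cross-reaction has been suggested in mice but is unconfirmed, and labs disagree about whether round spermatids show it, so test it in your rats. Your controls cannot answer the question. Leaving out the primary removes unwanted binding too, and sex bodies prove only that the antibody finds its real target.

1. Stain spare slides for γH2AX, DAPI and peanut agglutinin at about 5 µg/mL. Image well-separated dyes sequentially, with single-stain controls for bleed-through.
2. Take confocal stacks at about 0.3 µm spacing. Read single planes and orthogonal views, since projections merge acrosome and chromatin.
3. Examine every stage in normal rats for γH2AX that follows the acrosomal granule, cap or ridge. This survey decides how you score.
4. Where it does, subtract a dilated acrosome mask from the DAPI mask. Match the dilation to your measured blur, which is larger axially. Everywhere else, keep the whole nucleus.
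5. Count a round spermatid as positive only for a focus inside that region. Start at twice nucleoplasmic background across two planes, and calibrate on untreated and irradiated tissue. Log cells with inseparable signals as unscorable.
6. For elongating cells, measure mean background-subtracted intensity in the region and compare matched steps. Chromatin remodeling produces real γH2AX at roughly steps 9–12 in mice, so establish the timing in your controls.

If you mask, compare each rat's values unmasked, masked and with a wider margin, and report excluded volume and unscorable cells by group. An effect that masking removes may be acrosomal, perhaps because treatment changed acrosome shape. Masked or not, confirm any remaining effect with an independent γH2AX antibody and TUNEL or comet.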